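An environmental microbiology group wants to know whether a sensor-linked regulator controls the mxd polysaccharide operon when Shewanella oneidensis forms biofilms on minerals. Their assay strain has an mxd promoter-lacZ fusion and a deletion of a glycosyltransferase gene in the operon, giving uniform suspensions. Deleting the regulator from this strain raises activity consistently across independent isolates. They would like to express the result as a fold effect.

A quick division of these readings could assign to normal biofilms an effect created by the glycosyltransferase deletion. To see why, write mean log activity as

y = μ + ar + bm + crm,

where r is 1 when the regulator is deleted, m is 1 when the glycosyltransferase is deleted, and each is otherwise 0. Every existing culture has m = 1, so subtracting control from mutant leaves a + c. Only b disappears. Independent isolates all carry c, which can be large enough to turn nearly no change into a doubling.

Setting m = 0 leaves a alone. The group should therefore build the matrix-intact pair with the same single-copy fusion and grow all four strains at the biofilm's medium, temperature and aeration. They should disperse attached and suspended cells together and confirm biomass by protein if clumps remain.

Fit the equation using natural logs. Report exp(a), its confidence interval and the intact pair's absolute difference. Treat c as a separate interaction test. With evidence from just one other system, c could have either sign or be zero.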